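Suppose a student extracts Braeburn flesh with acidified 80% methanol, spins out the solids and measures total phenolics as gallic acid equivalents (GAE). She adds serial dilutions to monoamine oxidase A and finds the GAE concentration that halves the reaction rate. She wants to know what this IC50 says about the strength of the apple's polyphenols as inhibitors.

Start with what dissolves. Apple thaumatin-like protein stays in the supernatant, probably because it is very stable and tissue water dilutes the methanol. The isolated protein fraction inhibits the enzyme at low micromolar concentrations, so her dilutions vary two inhibitors together.

Let r be moles of protein per mole of GAE. At the crude IC50, C, the well contains protein at C × r. If protein alone halves activity at concentration P, additivity gives:

Protein share ≈ C × r ÷ P.

Dilution never changes r, so the crude curve cannot reveal this share. She needs physical separation.

She should look for a Coomassie band near 33 kDa on reducing SDS-PAGE, and measure protein by Bradford, checking against band intensity because polyphenols interfere. Next comes non-denaturing gel filtration, continued past one column volume to recover sticky polyphenols. She then assays crude extract, protein and band-free polyphenol pools against matched blanks, using fresh GAE values.

Additivity can fail, and the protein may carry bound polyphenols. Her answer is therefore the pools' measured potency, with the formula serving only as an estimate.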